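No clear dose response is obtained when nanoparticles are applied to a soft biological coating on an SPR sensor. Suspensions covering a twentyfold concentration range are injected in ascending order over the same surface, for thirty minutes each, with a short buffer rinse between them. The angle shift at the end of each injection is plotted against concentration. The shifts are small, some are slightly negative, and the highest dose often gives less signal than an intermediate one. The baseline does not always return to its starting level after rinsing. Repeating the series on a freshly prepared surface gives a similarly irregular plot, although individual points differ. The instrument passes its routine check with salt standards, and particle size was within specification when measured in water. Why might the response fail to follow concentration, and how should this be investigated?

The likeliest cause is that each dose meets a surface altered by the previous one. Retained particles block sites, while swelling or loss of coating lowers the angle and offsets binding. Aggregation in buffer and binding beyond the sensing depth, roughly 200 nm, are the other main candidates.

1. Measure particle size in running buffer at the lowest and highest concentrations, immediately and after thirty minutes. This is the quickest check. If size increases, lower the concentration or ionic strength, or stabilise the particles.

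2. Apply one dose per fresh surface, starting with three concentrations in triplicate. Wait for a stable baseline, subtract a coated reference given buffer injections, and read the shift after a fixed rinse of about twenty minutes. An orderly response implicates the sequential design.

3. Inject particle-free filtrate of the highest dose. Any shift points to the carrier, so dialyse the stock against running buffer. A lasting negative shift seen only with particles suggests that they swell or strip the coating.

4. Test a thinner coating, alongside a surface of opposite charge to the particles as a positive control. Clear responses on both suggest that the original coating holds particles out of range.

If the angle remains irregular, quantify retention by fluorescence or elemental analysis, and use QCM-D to follow changes in the coating.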